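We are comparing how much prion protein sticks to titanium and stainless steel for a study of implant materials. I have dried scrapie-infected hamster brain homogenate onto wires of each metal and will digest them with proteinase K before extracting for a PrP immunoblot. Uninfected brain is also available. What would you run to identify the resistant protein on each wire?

Make matching uninfected wires for each metal, and blot everything with and without protease, including both liquid homogenates as digestion controls. Adjust the enzyme until uninfected wires lose an initially clear signal. Then score any PrP remaining on infected wires as resistant, even at its undigested size. Digestion on steel can leave dimmer bands without the textbook 6–8 kDa decrease, so counting only shortened protein could make a metal seem falsely clean. This behavior is unconfirmed for hamster prions, wires and titanium, so establish the band pattern separately for each metal.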